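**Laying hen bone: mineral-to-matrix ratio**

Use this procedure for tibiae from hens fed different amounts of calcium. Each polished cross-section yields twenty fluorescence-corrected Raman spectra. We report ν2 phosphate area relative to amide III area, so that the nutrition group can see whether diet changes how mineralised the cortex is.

1. Extract 375–500 cm⁻¹. This captures phosphate and the overlapping matrix shoulder at 380–410 cm⁻¹, which plain integration would count as mineral.
2. Keep baseline anchors off the shoulder, because anchoring there removes phosphate signal.
3. Fit five non-negative Gaussians to separate the contributions. Confine the organic one to 388–397 cm⁻¹, and start four phosphate ones at 420, 430, 450 and 460 cm⁻¹.
4. Limit the phosphate widths so they cannot absorb the shoulder.
5. Total the phosphate areas alone, since including the organic area flatters poorly mineralised bone.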